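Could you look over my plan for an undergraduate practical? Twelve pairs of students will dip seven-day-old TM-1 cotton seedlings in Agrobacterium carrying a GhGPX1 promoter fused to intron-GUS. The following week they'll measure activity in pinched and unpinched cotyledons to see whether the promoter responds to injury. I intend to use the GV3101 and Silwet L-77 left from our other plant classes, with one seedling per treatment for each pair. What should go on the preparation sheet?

Your students' readings will come from tissue that the bacteria have both transformed and stressed, and the strain affects each. With this promoter, LBA4404 yields roughly ten times the activity of GV3101 and four times that of EHA105. It also raises the wound marker GhWRKY40 most, about sevenfold against fourfold for EHA105, which is unwelcome in your unpinched controls.

Put EHA105 on the sheet, and replace the Silwet with 0.01% Tween 20. Both surfactants lift signal, but Tween does so without inducing the marker further.

Soak sterilized seedlings for two hours in degassed half-strength MS (pH 5.8) with 3% sucrose and 165 µM acetosyringone. Apply vacuum at 0.7 kg/cm² for two minutes without bacteria, which would kill the seedlings at this step. Shake them for five hours at 25 °C and 120 rpm in the same solution with Tween and bacteria at OD600 0.8–1.0. Wash twice, plate without cefotaxime, and schedule the harvest for day five.

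Only about 60% will transform, so give each pair several seedlings per treatment, plus promoterless controls.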